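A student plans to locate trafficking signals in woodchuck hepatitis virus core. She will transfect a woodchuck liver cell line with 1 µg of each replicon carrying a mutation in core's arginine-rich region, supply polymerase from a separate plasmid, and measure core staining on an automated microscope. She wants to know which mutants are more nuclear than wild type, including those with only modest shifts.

**1. Should she choose the polymerase dose that restores the most DNA synthesis?**

Not on that basis alone. With human hepatitis B core mutants in Huh7 cells, surplus polymerase plasmid reportedly diminishes nuclear accumulation. Her virus and cells differ, so this is a reason to check whether rescue hides the shifts she wants. She can begin under 200 ng, a fifth of the replicon mass, although that guide is borrowed and may not protect modest phenotypes.

**2. Can she treat wild type as a cytoplasmic standard?**

No. Human hepatitis B core can be substantially nuclear in mouse liver and in Huh7, where this is most evident early or at low expression. She needs her own woodchuck baseline, with equal doses, one fixation time and one antibody.

**3. How does she settle the dose?**

She transfects wild type and a nuclear mutant, identified in a pilot if necessary, with either 150 ng of polymerase plasmid or 150 ng of empty vector. She scores coded samples and matches core levels by Western blot. If either nuclear share drops, she reduces the dose. If both hold, she adopts 150 ng and keeps an empty-vector partner for every mutant.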